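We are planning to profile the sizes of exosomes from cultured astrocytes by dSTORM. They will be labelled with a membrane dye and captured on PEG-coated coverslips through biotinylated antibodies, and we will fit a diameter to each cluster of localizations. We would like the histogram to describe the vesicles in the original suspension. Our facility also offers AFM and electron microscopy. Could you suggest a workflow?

Begin by testing the coverslip, because a capture surface can change the sizes you obtain. In liquid AFM, there are exosomes whose diameter on EDC/NHS-activated carboxyl/methyl gold is about half that on poly-L-lysine/glutaraldehyde mica, even after allowing for flattening through volume. They also attach less readily to the gold. How PEG ranks has not been established, and sharper localization cannot tell you whether attached vesicles represent the suspension.

1. Prepare reference mica by cleaving it and applying 0.01% poly-L-lysine followed by 0.2% glutaraldehyde, with 30 minutes and a PBS rinse for each.
2. Put equal volumes of one labelled stock on the mica and your coverslips. Make two of each, plus buffer-only blanks.
3. Scan both by AFM in PBS with matching settings. Compare particles per area, height H, tip-corrected width at half height D, and the diameter (D²H)^(1/3).
4. Measure the stock by electron microscopy. Light scattering emphasizes big particles and could pick the wrong surface.

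If both surfaces agree with the stock, proceed with dSTORM on PEG. If they differ, take your size profile from whichever matches it better.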